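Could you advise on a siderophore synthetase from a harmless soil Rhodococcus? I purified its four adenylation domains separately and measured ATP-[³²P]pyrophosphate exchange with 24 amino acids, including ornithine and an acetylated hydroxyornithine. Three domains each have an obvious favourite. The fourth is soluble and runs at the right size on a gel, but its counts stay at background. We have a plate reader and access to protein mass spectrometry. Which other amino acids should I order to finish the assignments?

Before ordering anything, put the fourth domain through your existing panel using hydroxylamine trapping. Radioactivity reaches ATP only when adenylation reverses, so an enzyme that effectively runs only forwards can give background counts with its correct substrate. Hydroxylamine captures the adenylate as a hydroxamate, which needs no reverse step. How often exchange fails this way is unknown, but an overnight incubation tests your case. Your other three domains need no rescreen.

1. For each amino acid, prepare 300 µL containing 10 µM enzyme, 5 mM amino acid, 10 mM ATP, 15 mM MgCl₂, 150 mM hydroxylamine and 75 mM Tris, all at pH 8. Include a no-enzyme blank for every substrate and a no-amino-acid control.
2. Incubate for 16 hours at 30 °C.
3. Add 300 µL of 10% ferric chloride hexahydrate and 3.3% trichloroacetic acid in 0.7 M HCl. Centrifuge and read the supernatant at 540 nm.
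4. Subtract the matching blanks and calculate 100 × net signal / highest net signal. Provisionally choose the strongest substrate clearly above the no-amino-acid control. Separate close candidates by initial rates.

Your acetylated hydroxyornithine binds iron itself, so test that candidate by mass spectrometry.

To confirm each assignment, incubate a construct containing the cognate phosphopantetheinylated thiolation domain with substrate, ATP and magnesium. Its intact mass should rise by n × (amino acid mass − 18.01 Da), where n is the number of residues attached. Keep amino acid and ATP near two equivalents per protein, because some domains attach several residues when given an excess, hiding the single-residue shift. Then compare the assignments with your siderophore, allowing for a domain being used more than once.

If trapping also finds nothing, it is time to widen the panel and examine folding and boundaries. Keeping the upstream condensation domain may stabilise the protein.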